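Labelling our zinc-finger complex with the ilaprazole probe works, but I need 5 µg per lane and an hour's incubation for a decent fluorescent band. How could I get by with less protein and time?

My first bet is that you're losing label, since the adduct is a disulfide that the complex's own free thiols can attack during incubation. Try these in order:

1. Desalt away reductants and add N-ethylmaleimide with the probe. It caps free thiols, while zinc-bound cysteines largely resist it and still label. Protection varies, so compare 0, 1 and 10 mM. Stop in non-reducing buffer with 10 mM N-ethylmaleimide and load unboiled.
2. Speed up labelling with 37 °C and two to three times more probe, freshly diluted from DMSO. Lowering the pH to 6.5 may help, but favours zinc-independent labelling.
3. Improve detection with narrow wells, run free dye off the gel, and image before staining, ideally on a laser scanner.

Compare 2, 10, 20 and 60 minutes at 1 µg per lane against your current conditions, shrinking the reaction volume to keep the protein concentrated. If it stays faint, try a non-reducing western with an antibody against the dye, if available.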